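A single gene near a bacterium's replication origin can look duplicated in digital PCR, because partly copied chromosomes carry it twice. Copying speeds borrowed from other species predict little excess in slow growers, but their replication is probably slow too.

Likewise, an oxidant dose that merely delays bacteria in broth can prevent all colonies on agar. A crowded culture probably consumes the chemical, while isolated cells face continual resupply. Both expectations carry over a property of the wrong system.

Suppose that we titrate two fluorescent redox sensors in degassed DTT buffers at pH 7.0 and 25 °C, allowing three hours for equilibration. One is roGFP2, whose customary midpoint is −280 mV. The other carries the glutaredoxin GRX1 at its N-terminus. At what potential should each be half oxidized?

One number is being asked to cover two objects, and such numbers make the newcomer seem more like the original than it is. Free roGFP2 corresponds to the other species or the broth, and the fusion to the slow grower or the plate. Catalysts cannot move equilibria, but an attached domain can change the protein, possibly by strain.

The direction has to be measured. On limited evidence, expect about −278 mV for free roGFP2 and −290 mV for the fusion. Titrate them side by side, taking −323 mV as DTT's standard potential, and accept a reproducible gap as real. Use the fusion's own midpoint afterwards, since −280 mV would make its potentials about 10 mV too oxidizing.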